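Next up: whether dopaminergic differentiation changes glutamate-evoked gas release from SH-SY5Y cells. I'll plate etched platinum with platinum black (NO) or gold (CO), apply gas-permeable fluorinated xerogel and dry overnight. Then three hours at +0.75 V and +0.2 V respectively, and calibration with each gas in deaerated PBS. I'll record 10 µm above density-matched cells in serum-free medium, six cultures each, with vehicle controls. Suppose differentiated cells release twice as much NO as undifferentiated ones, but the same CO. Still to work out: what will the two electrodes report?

Each electrode reports whatever crosses its coating and reacts at its potential. Dopamine is the obvious concern, since differentiated cells may release more and it oxidises readily. However, it is mostly charged at physiological pH, and an intact hydrophobic fluorinated xerogel strongly excludes it, along with ascorbate and nitrite. Appreciable interference would require a defective coating, which a dopamine addition would reveal.

The gases both cross the coating, so their separation depends on the electrodes. Assuming a silver/silver chloride reference, +0.2 V is too low for appreciable NO oxidation, while deposited gold can oxidise CO. Extra NO should therefore not masquerade as extra CO. Conversely, platinum can oxidise CO, and a constant CO contribution would compress the NO ratio. If that contribution equalled the undifferentiated NO current, a doubling would read as 1.5-fold; at a tenth, it would read as 1.9-fold. Three hours at +0.75 V leaves platinum largely oxide-covered, suppressing CO adsorption and oxidation while preserving the NO response, so the smaller error is more likely. Recording both channels during each gas calibration will confirm this.

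Oxygen in the medium consumes some NO, unlike in the deaerated standards, but diffusion across 10 µm takes only tens of milliseconds, far too little time for much loss.

The platinum black electrode should report roughly twice the glutamate-evoked NO signal above differentiated cells, and the gold electrode about the same CO signal in both groups, after baseline and vehicle subtraction. These are local concentrations, which at matched density and distance fairly represent relative release.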